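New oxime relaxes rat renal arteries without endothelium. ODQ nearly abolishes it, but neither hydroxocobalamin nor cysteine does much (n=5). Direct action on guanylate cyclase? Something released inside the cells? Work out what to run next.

First check whether your Krebs contains EDTA, because nitroxyl released in the bath could still fit. Without a chelator, cysteine can miss even a known nitroxyl donor, possibly because of trace copper. This may vary between arteries, so run the oxime and Angeli's salt in 26 µM EDTA, each with and without fresh cysteine (3 mM, five minutes beforehand). A rightward shift or lower maximum for both supports nitroxyl without proving it. If neither is inhibited, the test has failed.

If only Angeli's salt is inhibited, my bet is intracellular conversion to NO, which has precedent among oximes and could escape a largely extracellular scavenger. Haem-dependent stimulation of guanylate cyclase remains possible, whereas a cinaciguat-like activator is unlikely because ODQ should enhance it.

The deciding experiment is then purified guanylate cyclase, measuring cGMP with the oxime alone, with a little DEA/NO, and with ODQ (10 µM). Use BAY 41-2272 as a comparator. Scavenger-resistant activity and synergy with NO suggest direct stimulation. No activity, despite a cGMP rise in intact arteries, suggests bioactivation.

Meanwhile, run paired denuded rings at matched tone with the more cell-permeant scavenger PTIO (100 to 300 µM) and with 7-ethoxyresorufin (10 µM), which inhibits P450 and related reductases. Add an L-NAME pair (100 µM) to exclude residual NO synthase. Test DEA/NO alongside to catch nonspecific inhibition, and confirm that your hydroxocobalamin blocks it. ODQ also affects other haem proteins, so it could be blocking bioactivation too.

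If you can't get the enzyme, look for NO in smooth muscle cells with DAF-FM or, more convincingly, in arteries by EPR spin trapping, including a tissue-free control. A signal only with cells or tissue supports metabolism. Keep intracellular nitroxyl on the list if cGMP rises without detectable NO, since bath cysteine may miss it.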